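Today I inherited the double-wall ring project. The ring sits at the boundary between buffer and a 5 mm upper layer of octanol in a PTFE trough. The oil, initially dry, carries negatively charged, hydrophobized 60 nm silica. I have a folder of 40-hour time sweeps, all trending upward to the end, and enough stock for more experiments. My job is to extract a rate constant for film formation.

What catches my eye is that dense particles sit above the interface in an oil that absorbs water. Wet octanol may aggregate them, and aggregates sink far faster than single particles. Even if the interface repels them, the ring should feel their sediment just as a bicone would. Presaturating is tempting, but would expose them to water from the first minute.

I will prepare dry, partly wet and saturated dispersions, plus a dry one over buffer, all 5 mm deep in PTFE. For 40 hours I will check haze and sample the supernatants. From the mass concentration lost, Δc, I get N ≈ ΔcH/(0.6ρd) monolayers, using oil depth H, particle density ρ and diameter d. Support for this mechanism is indirect, so I need my own cutoff time. If water drives settling, only data before appreciable deposition qualify for fitting.

I also need pendant drop tensions against blanks across several pH values, ideally with positive silica as a control. Unchanged tension would not exclude sparse adsorption, but combined with haze and these curves, it would make me report probable sedimentation and no rate constant.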